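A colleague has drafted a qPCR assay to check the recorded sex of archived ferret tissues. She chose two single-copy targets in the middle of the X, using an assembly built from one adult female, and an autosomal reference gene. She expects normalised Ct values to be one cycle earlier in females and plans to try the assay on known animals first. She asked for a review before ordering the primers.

The design is reasonable and can go ahead. An X label can conceal Y sequence when the assembly was built from a male, because his Y reads may be incorporated into other chromosomes. This assembly came from a female, so there was no Y to misplace, and a genome-wide search for it is unnecessary. The ordinary validation she has planned is the right next step.

1. Search the primers against the assembly to check that each pair predicts one product. Keep the targets in the middle of the X, away from the end where pseudoautosomal sequence would give equal doses in the two sexes.

2. Run a dilution series for both targets and the reference. Efficiencies should be similar and close to 100%, because a twofold difference equals one cycle only when the product doubles each cycle. Check for a single melt peak.

3. Test a few known males and females in triplicate, with similar DNA inputs and no-template controls. Where possible, use tissue stored in the same way as the archive.

4. Calculate ΔCt = Ct of the X target − Ct of the autosomal reference for each animal. Subtract the mean ΔCt of the known males to obtain ΔΔCt.

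5. Calculate relative X dose as 2^(−ΔΔCt). Males should fall near one and females near two. Replace any target that fails to separate the known animals cleanly.

6. Run the archive with a known male and female on every plate. Assign sex when both targets agree, and repeat or re-extract samples with intermediate doses, scattered replicates or a late reference Ct. Short amplicons of similar length will help if the DNA is degraded.

Her prediction that females will amplify one normalised cycle earlier stands, and she can order the primers.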